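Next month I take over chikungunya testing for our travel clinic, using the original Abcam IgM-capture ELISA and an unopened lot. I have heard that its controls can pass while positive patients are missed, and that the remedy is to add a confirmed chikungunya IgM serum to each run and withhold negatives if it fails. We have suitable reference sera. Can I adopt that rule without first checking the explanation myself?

Yes. This is the very kit whose controls give signal without antigen or detection antibody. In its faulty lots, weak detection antibody makes true positives read negative while the run remains valid. A real chikungunya IgM serum needs the same reagents as my patients' samples, so it exposes that failure. I don't have to reproduce the fault before spending a few wells on it. The controls are in all likelihood biotinylated IgM, but my rule doesn't rest on their composition.

Which serum should I use? A low positive that repeats reliably seems the best first choice, and I can watch how steady it is.

What I can't skip is checking the unopened lot. Only some lots are bad, and mine may be fine, but one serum can read positive in an assay that misses most cases. I need several positives from weak to strong. Eight to ten sera, counting a negative, should serve as a screen.

I will adopt the rule from the first run, and release negatives only once the lot has passed that panel and the day's serum and kit controls have passed too.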